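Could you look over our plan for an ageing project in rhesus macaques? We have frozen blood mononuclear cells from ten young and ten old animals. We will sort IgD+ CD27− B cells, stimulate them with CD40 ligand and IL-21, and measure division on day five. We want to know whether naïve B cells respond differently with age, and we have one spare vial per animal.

The usual check is to rerun the sorted cells, but a memory cell that passed your gate once will pass again. If older animals contribute more of these, their division could look like naïve cell ageing.

In humans, this gate can contain roughly a third memory cells when drawn computationally on CITE-seq protein data, depending on disease. Fluorescence sorts look much cleaner, for unknown reasons. Results vary between labs and may not transfer to macaques, so use your spare vials:

1. Sort each animal's cells and sequence their receptors.
2. Count mutations per sequence, ideally against that animal's germline alleles. Expect essentially unmutated IgM/IgD. Isotype alone misses unswitched memory, and one or two mutations prove little.
3. Compare the share with memory-like mutation loads between ages. If it differs, include it in a sensitivity analysis of division.

Only if you find contamination should you pilot extra CD20, CD21 and CD24 gates. They cost cells, have only computational support in humans, and leave disease-linked differences in contamination, so repeat the receptor check afterwards.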